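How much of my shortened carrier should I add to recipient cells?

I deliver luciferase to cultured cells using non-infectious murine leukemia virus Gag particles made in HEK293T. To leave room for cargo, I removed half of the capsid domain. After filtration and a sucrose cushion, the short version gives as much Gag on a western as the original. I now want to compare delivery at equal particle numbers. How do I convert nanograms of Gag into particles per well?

Hold off on that conversion, because it assumes your short Gag is in particles. An assembly-defective mutant can pellet abundantly, possibly as aggregates on shed membrane. You could end up calculating a dose of particles that do not exist.

Transfect the short construct, the original and empty vector on separate occasions. Fix the producer cells at about 48 hours for thin-section electron microscopy, and inspect the surface, cytoplasm and surrounding space. The original should give dense round shells of roughly 100 nm. If yours gives only broad membrane patches, image its pellet as well, in case sectioning missed something rare.

If you find buds and free shells, go on to dosing, preferably with direct particle counts, as the deletion may change Gag copies per shell. If both samples show only aberrant material, restore the domain. Protease resistance and myristoylation dependence are no shortcut, because Gag-laden vesicles could show both.

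Nobody knows how common this artifact is. For now, record your carrier as released in pelletable form, with particle formation undetermined.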